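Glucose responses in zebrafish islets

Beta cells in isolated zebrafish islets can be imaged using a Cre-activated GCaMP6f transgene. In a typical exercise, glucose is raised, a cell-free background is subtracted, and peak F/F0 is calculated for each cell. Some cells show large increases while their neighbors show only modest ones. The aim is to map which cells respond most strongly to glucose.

A cell's resting signal contains both indicator fluorescence, G, and autofluorescence, A, and cell-free subtraction removes neither. A true fold change R is therefore expected to read as 1 + (R − 1) × G/(G + A). In barely fluorescent cells the ratio may shrink severalfold, so a response map can become an expression map.

Begin by plotting peak ratio against background-subtracted baseline at identical settings and comparable depth. Then compare time to peak, half-width, noise and bleaching. Suspect weak expression where small responders are dim, noisy and bleaching but normally timed. Bright small responders suggest elevated resting calcium, whereas matching baselines or changed kinetics call for physiological tests.

Stain for GFP and insulin, and estimate A in reporter-negative islets. Report counts, amplitudes and kinetics separately for high and low basal fluorescence, without equating a dim cell's ratio with lower calcium entry. If labeling is patchy across several fish, seek a more uniform driver.

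This caution comes from limited observations in mouse chromaffin cells, and its mechanism is untested. Use these controls to establish whether it applies to islets.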